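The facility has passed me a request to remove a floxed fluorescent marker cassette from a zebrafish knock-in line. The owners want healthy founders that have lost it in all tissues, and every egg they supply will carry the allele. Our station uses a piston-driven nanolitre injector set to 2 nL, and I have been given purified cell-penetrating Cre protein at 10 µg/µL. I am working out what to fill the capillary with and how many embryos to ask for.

Getting about 1 ng of protein into each one-cell embryo matters more than anything else here. The piston changes only the arithmetic: 1 ng divided by 2 nL is 0.5 µg/µL. I will dilute the stock twentyfold in ultrapure water that morning, keep it on ice, and deliver it into the cell itself.

An RNA-style dose of 100 pg would seem gentler, but I would expect no detectable excision. Without a transcript making fresh Cre, the starting supply has to do the whole job. Even 0.5 ng would tend to leave the cassette in patches of tissue. Serious losses belong to doses around 10 ng, with the threshold uncertain, so 2 ng is the better direction in which to miss.

I will request two embryos per founder wanted, hoping for about two thirds healthy and fully excised. That estimate comes from a ubiquitous reporter, and this locus may differ. I will therefore also try 0.5, 2 and 5 ng, check health and marker loss against mock-injected and uninjected siblings on day four, and confirm excision by PCR.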